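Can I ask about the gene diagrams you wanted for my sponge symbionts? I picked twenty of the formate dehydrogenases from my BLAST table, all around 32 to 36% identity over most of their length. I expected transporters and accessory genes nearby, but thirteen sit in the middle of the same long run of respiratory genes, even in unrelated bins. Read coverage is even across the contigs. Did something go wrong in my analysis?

Those thirteen are almost certainly NuoG, a subunit of respiratory complex I (NADH dehydrogenase). It is related to formate dehydrogenase, though it lacks the molybdenum cofactor, so BLAST readily matches them at that identity. Even coverage and the same gene order in unrelated bins suggest your assemblies are fine and only the labels need correcting.

1. Look at the neighbours. A hit between nuoF and nuoH, in a run from roughly nuoA to nuoN, is NuoG. Genes resembling nuoE and nuoF alone aren't enough, because some real formate dehydrogenases have similar partners.
2. Run all twenty proteins through KofamScan, where NuoG is K00336. The other seven could also be NuoG, especially on short contigs. Nearby fdhD, formate transporter or molybdenum cofactor genes would support a real formate dehydrogenase.
3. Add labelled NuoG sequences from several phyla to your references, along with relatives such as nitrate reductases, and rerun the whole search.
4. NuoG can still score best against formate dehydrogenase, so align every candidate with characterised examples of both. Require cysteine or selenocysteine at the metal ligand position (Sec140 in E. coli FdhF). If a protein ends just there, check the DNA for a selenocysteine TGA misread as a stop.
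5. Put the survivors in a tree with characterised enzymes, since the ligand alone doesn't prove the substrate. Leave fragments, poorly aligned sequences and any that fall between groups unassigned.

Expect your count to drop considerably, but check each bin's other hits before calling it negative, since it can have both enzymes. Please keep the diagrams, as one nuo cluster beside a convincing formate dehydrogenase cluster would explain the correction nicely.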